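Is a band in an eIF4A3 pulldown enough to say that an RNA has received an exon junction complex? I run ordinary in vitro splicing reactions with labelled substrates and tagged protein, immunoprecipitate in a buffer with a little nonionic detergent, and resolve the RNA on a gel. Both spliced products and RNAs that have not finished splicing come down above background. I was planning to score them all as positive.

Scoring every band would count recruitment as deposition. Under gentle conditions, eIF4A3 brings down unfinished substrates even when they have no room for an exon junction complex, probably by holding on to spliceosomal proteins.

You can separate the two states with Empigen BB. Splice with the tagged protein already present, then process half the sample as before and half with 1% Empigen in both the binding and wash buffers. For each band, subtract the tag-only signal, divide by the input signal and multiply by the fraction of input loaded. Score deposition from the Empigen half.

You do not need to crosslink. Once eIF4A3 has closed on RNA with ATP and MAGOH–Y14 has latched it, the complex tolerates this detergent. Even tagged Y14, which holds the RNA through eIF4A3, still recovers spliced mRNA and makes a good second bait.

As a control, use a 3′ splice-site mutant with a first exon of about 15 nucleotides. It should appear only with eIF4A3 in gentle buffer. Yields are not well established, so compare your halves before assuming that nothing is lost.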